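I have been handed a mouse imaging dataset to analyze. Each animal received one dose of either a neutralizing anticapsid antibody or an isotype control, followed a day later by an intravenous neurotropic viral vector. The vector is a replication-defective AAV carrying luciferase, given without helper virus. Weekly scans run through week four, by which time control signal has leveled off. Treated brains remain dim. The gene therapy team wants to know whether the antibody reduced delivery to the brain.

My first question is whether those dim brains could be temporary. With a replicating neurotropic virus, one antibody dose can hold off brain disease while infection continues at the inoculation site. Signal can rebound after two or three weeks, and even immunocompetent animals can die more than two months after infection. Labs have had mixed results with that pattern, so in such a model I would check it by following survivors for months.

Here, though, the vector cannot replicate, and it makes no progeny that could spread as the antibody wanes. There is no growing infection to postpone. The ordinary comparison answers the team's question.

I will draw the same brain region on every image, confirm that substrate timing and camera settings match, and compare log-transformed week-four flux between groups, with the mouse as the unit. I will report the fold reduction and its confidence interval, flagging readings at background as below detection. Lower signal can be read as reduced delivery, and I see no reason to extend the experiment.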